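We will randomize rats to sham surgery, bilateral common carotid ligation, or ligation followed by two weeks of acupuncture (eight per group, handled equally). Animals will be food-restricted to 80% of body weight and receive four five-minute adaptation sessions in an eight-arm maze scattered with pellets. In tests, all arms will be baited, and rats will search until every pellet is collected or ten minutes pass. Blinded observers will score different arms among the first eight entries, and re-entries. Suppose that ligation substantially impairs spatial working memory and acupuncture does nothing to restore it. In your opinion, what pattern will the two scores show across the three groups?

The natural expectation is that shams will score well and both ligated groups poorly. With every arm baited, though, a rat could succeed without memory by always turning into the adjacent arm. To erase the difference, most ligated rats would need to follow that routine almost perfectly. Four short adaptation sessions with scattered pellets give little training in it, and occasional adjacent turns would only narrow the gap.

The expected pattern should therefore hold. As rough estimates, shams will enter about seven different arms in their first eight choices, with few re-entries. Both ligated groups will enter five to six (random choice gives about 5.3) and re-enter considerably more often, with no systematic advantage from acupuncture.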